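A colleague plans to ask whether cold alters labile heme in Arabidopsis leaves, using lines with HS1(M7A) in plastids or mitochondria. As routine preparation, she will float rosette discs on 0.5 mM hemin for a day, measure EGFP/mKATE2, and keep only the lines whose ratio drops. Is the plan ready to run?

The selection rule could cost her working lines. In Nicotiana benthamiana discs, that hemin dose without surfactant produces no detectable HS1(M7A) response, even in the cytosol. This does not settle what Arabidopsis will do, and findings are mixed across labs, so she needs to test her own material.

She should add 5-aminolevulinic acid (ALA), which raises labile heme in Arabidopsis leaf plastids and mitochondria and so lowers the ratio. A starting treatment is 1 mM in 20 mM Tris, pH 7.4, for 24 hours in darkness. Gabaculine, starting at 125 to 500 µM in PBS for 24 hours, moves heme the other way, although its effect in Arabidopsis is slight.

Hemin should run beside ALA on age-matched discs, with a vehicle control for every treatment. A brief hemin dip will account for light absorbed at the surface. She should rinse the discs, image away from the cuts, and trust hemin only if soaking consistently gives lower ratios than both vehicle and dip. I recommend selecting the lines by their ALA response.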